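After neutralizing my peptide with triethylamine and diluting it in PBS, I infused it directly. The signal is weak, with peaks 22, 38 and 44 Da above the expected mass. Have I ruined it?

Almost certainly not. Those shifts match adducts with one sodium (+22), one potassium (+38) and two sodiums (+44), all from the PBS. The salts and triethylamine also suppress ionization, which explains the weak signal.

Acidify an aliquot to below pH 3 with TFA and load it onto a conditioned C18 tip. Wash three to five times with 0.1% formic acid, elute in 50% acetonitrile with 0.1% formic acid, and infuse at about 1 to 10 µM. The protonated peptide should dominate. If adducts persist, wash more or use LC-MS with the salt diverted to waste. Keep the flow-through, since very hydrophilic peptides may need graphitic carbon instead.

Flush the line and emitter first, as triethylamine lingers at m/z 102. Next time, dilute straight into the infusion solvent, or use 10 mM ammonium acetate if you need near-neutral pH.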